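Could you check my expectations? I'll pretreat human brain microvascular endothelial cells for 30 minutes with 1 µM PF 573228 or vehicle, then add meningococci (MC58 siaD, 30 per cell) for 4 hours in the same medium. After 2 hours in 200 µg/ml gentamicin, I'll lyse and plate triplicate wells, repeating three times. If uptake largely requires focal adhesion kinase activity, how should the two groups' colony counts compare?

Gentamicin kills extracellular meningococci and enters cells poorly over 2 hours, so your colonies will mainly represent internalised, surviving bacteria. The unencapsulated siaD strain enters these cells readily, which should give you a good vehicle signal. PF 573228 at 1 µM should substantially inhibit focal adhesion kinase, and keeping it in the medium maintains that inhibition throughout uptake.

Because the bacteria also spend 4 hours in the drug, direct growth inhibition could in principle lower the counts. However, this compound targets a mammalian tyrosine kinase, and there is little reason to expect antibacterial activity at 1 µM. That dose and short exposure are also unlikely to strip an established monolayer, so neither effect should drive the comparison.

If uptake largely requires the kinase's activity, the inhibitor wells should yield markedly fewer colonies than the vehicle wells in each of the three experiments. Expect well under half the vehicle count, roughly a severalfold drop, with some colonies remaining from incomplete inhibition and other entry routes.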